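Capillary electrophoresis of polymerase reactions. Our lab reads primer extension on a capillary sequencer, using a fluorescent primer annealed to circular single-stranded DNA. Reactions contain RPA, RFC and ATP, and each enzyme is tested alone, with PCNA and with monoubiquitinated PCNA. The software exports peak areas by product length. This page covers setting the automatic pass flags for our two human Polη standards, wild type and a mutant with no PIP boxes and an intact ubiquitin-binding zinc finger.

1. **Set the mutant's expected response to "decreased" for both clamps.** Loaded PCNA seems to obstruct the primer end, and this protein lacks the internal PIP boxes that overcome the obstruction. Its zinc finger needs at least one PIP box to produce stimulation. A flag centered on no change, or one demanding recovery with ubiquitin, would reject a correct standard on any detector.

2. **Keep the reaction composition fixed.** Use 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM PCNA trimer, with 50 mM NaCl and 10 mM magnesium chloride. Incubate for 10 minutes at 30°C. Keep the circular template, because PCNA can slide off linear DNA and the response may differ.

3. **Inspect the no-PCNA trace.** Products must stand well above background so that a loss is measurable. Dilute and reinject samples with off-scale peaks, which distort areas.

4. **Divide the area beyond a fixed length by the total primer and product area.** This compensates for differences in the overall amount injected. Check that long products fall within the collection window, since missing them understates extension.

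5. **Divide each clamp fraction by the same enzyme's no-PCNA fraction.** This separates the clamp response from the amount of active enzyme.

6. **Flag basal activity against a reference lot using only the no-PCNA trace.** Clamp traces would make a healthy mutant appear catalytically weak.

7. **Require wild-type ratios above one, with the ubiquitinated clamp higher.** This shows that the shared reagents support loading.

8. **Pass the mutant when basal activity is normal and both ratios are below one.** Equal traces call for loading and saturation checks. An increase suggests a mislabeled sample or contaminating polymerase. A reaction without RFC shows whether a decrease depends on loading.

9. **Derive the flag limits locally.** The expected directions come from limited qualitative gel evidence, so run replicate verified lots on this instrument before entering numbers.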